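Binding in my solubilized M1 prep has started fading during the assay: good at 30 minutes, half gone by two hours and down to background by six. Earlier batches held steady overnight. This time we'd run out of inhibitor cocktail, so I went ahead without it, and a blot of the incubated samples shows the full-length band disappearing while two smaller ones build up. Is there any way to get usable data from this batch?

Probably, if you have unincubated stock that is still mostly full length. The blot points to proteolysis, so add inhibitors to a fresh aliquot as it thaws. If you still have no cocktail, use 1 mM EDTA, 0.5 mM AEBSF or fresh PMSF, 10 µM leupeptin and 1 µM pepstatin. Check the mix on a good batch or membranes, since some inhibitors interfere with binding.

Run a time course to six hours with and without inhibitors, at your usual temperature and at 4 °C, and blot the first and last samples. Add an overnight point in the cold, where equilibration is much slower. If binding reaches a steady plateau at your lowest tracer concentration and the band holds, go ahead, and confirm that the Kd matches earlier batches.

If it still fades, a 20 to 30 minute incubation with saturating tracer will give a lower limit on the number of sites, and short competition assays can roughly rank compounds. Stagger the additions so every tube gets the same time. I wouldn't report affinities or rate constants from decaying samples, including the runs you already have.

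If the stock itself is substantially clipped, or you need publishable Bmax values, make a new batch with inhibitors present from lysis onward and freeze it in single-use aliquots.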